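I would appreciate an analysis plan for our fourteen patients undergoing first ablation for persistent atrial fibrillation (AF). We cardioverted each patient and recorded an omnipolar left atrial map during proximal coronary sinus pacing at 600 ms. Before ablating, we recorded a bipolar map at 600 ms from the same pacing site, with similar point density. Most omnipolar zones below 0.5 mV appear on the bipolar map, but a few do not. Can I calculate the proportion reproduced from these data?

Yes, a direct comparison will do. A slow reference becomes misleading when the original map was recorded during AF, because tissue that loses voltage at fast rates can recover during slow pacing. That situation calls for an additional reference at 250 ms. Both of your maps were recorded at 600 ms from the same site, so a change of rate cannot explain their disagreement.

Align the maps, pair points within 3 mm along the surface, and apply the 0.5 mV cutoff to both. Decide beforehand how much overlap counts as a match. Divide the number of matched omnipolar zones by the number adequately sampled on both maps, and obtain a confidence interval by resampling whole patients. Repeat with stricter and looser overlap rules.

Report the remaining zones as not reproduced. Inspect them for poor contact, map shift and values close to the cutoff, bearing in mind that bipolar amplitude also depends on electrode orientation. Your result describes agreement between the two maps at 600 ms, and it needs no further pacing.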